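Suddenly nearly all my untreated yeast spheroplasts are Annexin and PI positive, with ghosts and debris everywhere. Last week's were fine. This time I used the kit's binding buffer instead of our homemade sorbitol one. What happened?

Your spheroplasts almost certainly burst from osmotic shock. Kit binding buffers are designed for mammalian cells and are roughly 300 mOsm, whereas yeast without a wall need about 1 to 1.2 M sorbitol. Once the membrane ruptures, PI enters and Annexin reaches phosphatidylserine on the inside, which explains the double positives, ghosts and debris.

Make fresh spheroplasts and return to your homemade buffer. A usual recipe is 10 mM HEPES at pH 7.4, 140 mM NaCl, 2.5 to 5 mM calcium chloride and 1.2 M sorbitol. Alternatively, make up the kit concentrate to 1x with sorbitol at 1.2 M final, which is 2.19 g per 10 mL. Keep sorbitol in every step after digestion, including washes, mounting and any final dilution for cytometry. Spin gently, at around 500 g for five minutes, and resuspend by flicking or with a cut tip.

To confirm the cause, split one preparation between the two buffers and look by phase contrast after five to ten minutes. The sorbitol half should stay round and refractile while the kit half turns to ghosts.

If both halves lyse, check the sorbitol in your digestion and wash buffers, then suspect overdigestion, especially with a new enzyme lot. Halve the enzyme or sample every ten minutes, stopping when most cells burst in water but remain intact in sorbitol.

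Any treated samples from this run will need repeating too, since lysis masks the real signal.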